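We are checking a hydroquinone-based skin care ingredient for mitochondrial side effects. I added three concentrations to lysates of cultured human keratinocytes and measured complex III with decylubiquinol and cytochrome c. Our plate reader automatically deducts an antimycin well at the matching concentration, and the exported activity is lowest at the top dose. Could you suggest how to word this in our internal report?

The wording depends on which well changed. Hydroquinones can reduce cytochrome c, and that reaction may contribute more when the enzyme is blocked, so even matched blanks can create apparent inhibition.

Export the total rate T and antimycin rate B. Plot both beside T − B in the same units, and estimate changes from vehicle with confidence intervals across lysates. If T falls while B is stable, report support for inhibition. If B rises while T is convincingly steady, report probable assay interference, with inhibition undemonstrated. If both move, both may contribute. Check oxygen consumption before either blaming or clearing the ingredient.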